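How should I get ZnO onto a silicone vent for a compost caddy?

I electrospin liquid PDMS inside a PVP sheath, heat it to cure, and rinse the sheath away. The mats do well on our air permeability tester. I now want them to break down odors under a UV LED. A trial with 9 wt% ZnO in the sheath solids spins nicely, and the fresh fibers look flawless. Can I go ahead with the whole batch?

Best answer: Loading the sheath is the natural choice, but it can leave your vent nearly airtight. Fresh fibers look fine because PVP holds their shape. Once it dissolves, the silicone can merge into a film, even with only about 1 wt% ZnO remaining.

Spin without particles, cure for 24 hours at 100 °C, and rinse three times in ethanol. Then immerse the mat in 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4–14% of its mass. Illuminate for two hours at 365 nm and 5 mW/cm², rinse, dry, and retest airflow. Odor removal needs its own test.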